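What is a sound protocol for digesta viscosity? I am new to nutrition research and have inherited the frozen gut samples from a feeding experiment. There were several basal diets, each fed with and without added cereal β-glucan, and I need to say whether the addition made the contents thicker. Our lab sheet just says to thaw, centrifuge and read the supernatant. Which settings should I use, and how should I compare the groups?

The setting that matters most is missing from your sheet: read each sample both before and after 10 minutes at 80°C. Once digesta has been frozen, samples rich in β-glucan can run as thin as controls, so you could miss a very large effect altogether. Aggregation during freezing is the suspected reason.

1. Let the samples thaw, stir them well and retain a little uncentrifuged material.
2. Centrifuge at 12,000 × g for 10 minutes, then pipette each supernatant into paired tubes.
3. Seal one of each pair and heat it at 80°C for 10 minutes. Mix it and let it cool. Its partner receives no heat.
4. Put the controls through exactly the same process. Expect them to thicken around twofold, an increase you would otherwise credit to the fiber.
5. Fix the temperature and shear rate for all readings, for example at 20°C and 129 s⁻¹. Body temperature gives lower numbers. Pick the cone knowing that heated β-glucan samples may be ten to over a hundred times thicker.
6. Publish both sets of readings. Within each basal diet, the effect equals heated treatment viscosity minus heated control viscosity. Log-transform the data for significance testing.

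This procedure has not been validated against fresh digesta, so three checks are worthwhile. First, pilot heating before the spin against heating after it, and adopt one order. Spinning first may discard aggregates, whereas heating first may dissolve polymer that the gut never did. Second, see whether lichenase brings a heated, cooled aliquot down toward the control, as it should if β-glucan is responsible. Third, if fresh material is available, measure it, freeze it, and express its heated and unheated stored readings as fractions of the original.

Describe your result as recoverable thickening capacity. It omits the contribution of insoluble particles, and you should not assume that heating helps with other fibers.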